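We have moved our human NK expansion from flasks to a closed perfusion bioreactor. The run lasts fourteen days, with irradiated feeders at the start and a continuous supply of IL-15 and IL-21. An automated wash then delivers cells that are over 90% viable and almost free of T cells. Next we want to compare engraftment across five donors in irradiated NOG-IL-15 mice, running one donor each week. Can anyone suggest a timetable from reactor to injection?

Program a cytokine-free phase into the end of every run. Continuous feeding delivers highly activated cells, and with some donors these cause drastic weight loss a day or two after injection, along with a rise in plasma human IFN-γ. Irradiation makes it worse. Your automated wash is too brief to let activation subside, and low T-cell content protects against graft-versus-host disease, which comes later.

Use this timetable for each donor:

1. **On day 0,** start a first expansion, sized to leave spare cells. Thawed, re-expanded material grows and engrafts less well.
2. **On day 10,** give the mice 0.9 Gy. NOG-IL-15 animals cope badly with 1.5 Gy.
3. **On day 12,** take a flow sample, wash the whole culture and reseed at about one million cells per mL in RPMI with 10% serum. Replace the feed bag and flush the lines, or move to a fresh vessel, so that no further cytokine reaches the cells. This is the essential change.
4. **On day 14,** stain again. You want lower CD69 with preserved viability, CD16, NKp46 and NKG2D. Wash the cells, weigh the mice and inject a single intravenous dose of ten million. Transgenic IL-15 sustains the cells from here, and engraftment does not appear to suffer.
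5. **From day 15,** weigh daily and apply your approved humane endpoints. Measure plasma human IFN-γ during the first two days.
6. **Around day 35,** count human CD45⁺CD56⁺ cells in blood.

Put each donor through this in a few irradiated mice before committing a full cohort. The approach rests on one laboratory's experience, and neither the ideal duration nor its consistency across donors is known. If CD69 stays high or the mice lose weight, move the washout to day 10 or replace that donor. Use one rest length for the final comparison so that handling does not masquerade as a donor difference.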